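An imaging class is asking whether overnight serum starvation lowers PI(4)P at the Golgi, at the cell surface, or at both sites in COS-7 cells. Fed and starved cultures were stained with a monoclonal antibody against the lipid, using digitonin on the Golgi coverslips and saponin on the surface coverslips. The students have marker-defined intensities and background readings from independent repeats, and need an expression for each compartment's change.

Model each reading as background plus accessible lipid multiplied by a detection factor. For a given compartment, that factor depends on reagent and preparation. Had the class used recombinant SNAP-P4C, one cold saponin stain after warm aldehyde fixation would reveal both pools, making two preparations wasteful. They used an antibody, for which each detergent largely misses one pool, so their design is right.

Assuming starvation leaves the factor unchanged, it cancels within each preparation: fold change = (starved mean − background)/(fed mean − background). Calculate this separately for Golgi and surface in every repeat.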